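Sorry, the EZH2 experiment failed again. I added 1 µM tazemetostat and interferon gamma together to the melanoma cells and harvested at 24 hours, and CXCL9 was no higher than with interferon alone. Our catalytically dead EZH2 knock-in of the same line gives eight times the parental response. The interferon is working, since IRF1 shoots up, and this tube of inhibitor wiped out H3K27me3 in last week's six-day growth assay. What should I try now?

Pretreat with tazemetostat for five to six days before adding interferon. It blocks new methylation, but existing H3K27me3 disappears mainly by dilution as cells divide, so 24 hours is too short. Your knock-in starts with the mark already gone, and your growth assay shows that six days gets you there.

Keep the dose at 1 µM, replenish every two to three days, and split as needed to keep the cells dividing. Replate at equal density on day 5, then add interferon on day 6 for 24 hours with the drug still present. Run DMSO, inhibitor and knock-in cells, each with and without interferon, and blot a parallel well for H3K27me3 against total H3. Measure CXCL10 as well, and save the supernatants for ELISA.

If the bulk mark is gone but CXCL9 hasn't improved, it may be lingering at that locus. Extend pretreatment to ten days and check the promoter by ChIP-qPCR or CUT&RUN. Should it persist, try the dual EZH1/2 inhibitor valemetostat. If the promoter is clear and the response is still flat, test an independent knock-in clone or rescue with wild-type EZH2, since the eightfold difference could be clonal. I expect pretreatment alone will fix it, though.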